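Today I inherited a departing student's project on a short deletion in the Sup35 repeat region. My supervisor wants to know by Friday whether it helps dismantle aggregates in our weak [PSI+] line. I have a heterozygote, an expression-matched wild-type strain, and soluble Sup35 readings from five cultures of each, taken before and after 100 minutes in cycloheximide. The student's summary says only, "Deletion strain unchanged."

Unchanged could be the positive result. Without new synthesis, weak-variant aggregates keep absorbing monomer, so I expect the wild-type pool to shrink. I will divide each final reading by its starting value and test the deletion's ratio against the wild-type ratio, since using 1 as the threshold would hide release. I also need fresh cultures split between cycloheximide with and without 3 mM guanidine hydrochloride, because poor incorporation could look flat too. I will report enhanced resolubilization only if the deletion's ratio is significantly higher and inhibiting Hsp104 significantly lowers it, restoring the decline.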